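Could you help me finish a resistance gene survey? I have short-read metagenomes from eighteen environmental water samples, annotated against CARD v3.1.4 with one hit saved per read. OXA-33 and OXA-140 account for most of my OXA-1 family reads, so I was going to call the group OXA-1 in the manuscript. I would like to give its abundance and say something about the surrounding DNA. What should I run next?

Different names in CARD can represent different lengths of the same allele. In your release, both of those entries are incomplete copies of OXA-4, so grouping them is sensible, but calling them OXA-1 goes against your evidence.

Start by verifying this. Align the two references with every family member, and assign each to the longer allele that contains it exactly. If several do, carry them all forward. Rerun the read search with tied hits saved to measure the ambiguity.

Next, assemble the samples individually and predict genes. Accept an allele only if the complete gene separates it from the other full-length references, since a partial entry can match perfectly too. Map reads back to check for uniform coverage and minority bases at distinguishing sites. Existing assembly support for OXA-4 is thin and lacks isolate confirmation, so your own data must decide.

For abundance, count reads once each and use (gene reads / full gene length) / (16S reads / 16S length), stating which labels you pooled.

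Finally, compare gene depth with contig depth. Similar values support that context, a deeper gene suggests additional contexts, and a deeper contig suggests that some copies lack the gene.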